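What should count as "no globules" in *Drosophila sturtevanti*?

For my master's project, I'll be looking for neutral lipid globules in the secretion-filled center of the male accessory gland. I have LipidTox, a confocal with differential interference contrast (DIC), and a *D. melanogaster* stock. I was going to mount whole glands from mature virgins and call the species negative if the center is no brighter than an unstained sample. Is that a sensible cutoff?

Stain punctured glands before you call it negative, and list the species as unknown in the meantime. Globules in *D. willistoni* are hard to pick up with LipidTox in unopened glands but stain after puncturing. Only a direct comparison will tell you whether yours is similar, and if so, your cutoff would reject real globules.

1. Prepare several punctured and whole glands, plus matching *D. melanogaster* as a known positive.
2. Fix in 4% paraformaldehyde for 20 minutes, stain for an hour with 1:50 LipidTox in phosphate-buffered saline, and image.
3. Make sure by bright-field and DIC that the opened glands kept their secretion. Seeing spheres this way does not identify lipid.
4. If that secretion is dark, stain other opened glands for an hour with 1:100 LysoTracker Deep Red in the same buffer. It isn't lipid-specific, but helps catch a LipidTox failure.

Clear LipidTox-stained globules in either preparation mean present. Repeat if contents leak away, controls fail or dyes disagree. If retained contents stay dark with both dyes and your control lights up, report "no detectable neutral lipid structures."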